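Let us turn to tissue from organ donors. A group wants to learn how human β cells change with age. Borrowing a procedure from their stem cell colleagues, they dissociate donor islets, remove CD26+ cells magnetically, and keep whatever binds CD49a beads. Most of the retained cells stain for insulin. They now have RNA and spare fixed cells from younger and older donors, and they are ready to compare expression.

An islet biologist would notice that neither bead was chosen to remove δ cells. We tend to imagine those cells washing away, but in stem-cell-derived islets they can be retained with β cells and form something like a sixth of the product. Findings differ among laboratories, and donor tissue may sort differently, so you would have to test it yourself.

Spread the spare cells sparsely and label them for C-peptide and somatostatin, with DAPI. That choice of second antibody matters most. With glucagon or SLC18A1 in its place, a δ cell is just a nucleus with no label. Classify several hundred cells per donor as having one marker, the other, both or neither. Dividing by all nuclei, C-peptide alone estimates your β share and somatostatin alone your δ share.

Why does this matter for aging? If the older samples happen to contain more δ cells, SST and HHEX will rise without any β cell changing. So compare the δ shares between age groups, and include them as a covariate if you have enough donors.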